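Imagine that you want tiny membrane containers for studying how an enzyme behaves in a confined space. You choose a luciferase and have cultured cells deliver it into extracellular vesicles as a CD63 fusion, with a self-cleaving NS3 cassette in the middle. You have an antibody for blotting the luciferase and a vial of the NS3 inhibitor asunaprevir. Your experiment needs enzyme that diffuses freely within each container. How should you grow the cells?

Leave the inhibitor out. It is tempting to block cutting until the enzyme is packaged and then wash the drug away, but your cargo would stay almost entirely anchored. Even three days of warming frees essentially no more. Without the drug, cutting appears slow enough that some fusion reaches a vesicle first and releases its cargo there. So harvest at 48 hours, purify cold, and regard release as finished. The evidence comes only from Cre, so blot your luciferase and calculate free/(free + fusion), using a small inhibited culture to identify the fusion.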